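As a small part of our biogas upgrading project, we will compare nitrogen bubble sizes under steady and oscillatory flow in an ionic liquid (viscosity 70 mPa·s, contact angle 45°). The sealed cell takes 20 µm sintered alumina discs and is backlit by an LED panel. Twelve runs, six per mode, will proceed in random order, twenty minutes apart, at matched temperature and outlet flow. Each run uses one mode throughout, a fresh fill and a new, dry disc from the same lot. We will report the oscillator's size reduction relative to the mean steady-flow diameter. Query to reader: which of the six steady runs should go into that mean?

I would have grounds to drop a steady run if it inherited something from an oscillatory one, so what could carry over? Oscillation might change which pores are wet and which pass gas, and that state could persist in a disc. Small bubbles could linger too. At 70 mPa·s, a 50 µm bubble rises at roughly 0.025 mm/s, covering only about three centimetres in twenty minutes. The pause alone would therefore not clear the cell. But both liquid and disc are replaced, so the two things that could hold this memory leave after every run. Pressure in the gas line should relax in seconds.

Does starting dry introduce a difference? With a 45° contact angle, the liquid wicks into the alumina. Taking a surface tension near 0.04 N/m, I get a capillary pressure of about 6 kPa and penetration of a few millimetres in seconds to tens of seconds. Gas must then reopen the flooded pores, but every run starts from that same condition, whatever preceded it. The first steady run is no more pristine than the last.

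Discs from one lot will still differ in their largest pores, which bubble first. That is real replicate scatter, and selecting among runs would hide it. Viscosity is sensitive to warming and absorbed water, but temperature is matched, the LED supplies little heat, and a fresh fill in a sealed cell has little opportunity to take up moisture. Random order guards against any remaining drift favouring one mode. I find nothing that separates one subset from another, while using three runs instead of six would raise the baseline's standard error by about 40%.

I will put all six steady runs into the mean, giving each run's mean diameter equal weight. I am confident that they are equivalent, independent replicates.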